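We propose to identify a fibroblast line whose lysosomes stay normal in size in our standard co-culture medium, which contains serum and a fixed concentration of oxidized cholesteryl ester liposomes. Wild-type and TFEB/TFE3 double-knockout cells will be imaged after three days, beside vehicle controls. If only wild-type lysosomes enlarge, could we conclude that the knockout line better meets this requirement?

Review. An unresponsive knockout invites caution, since one deletion can disable several linked processes and the wrong one may get the credit. These cells can accumulate less dextran even when fed, and no detectable extra cholesterol from liposomes, so their protection may reflect poor delivery. Laboratories differ on this, and anyone claiming a downstream mechanism should check uptake and match internal loads.

You ask only which line keeps small lysosomes in a fixed medium. Admitting less lipid would satisfy that requirement as well as responding less would. Use the same medium for both, as proposed, and choose the knockout if the result is as you describe.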